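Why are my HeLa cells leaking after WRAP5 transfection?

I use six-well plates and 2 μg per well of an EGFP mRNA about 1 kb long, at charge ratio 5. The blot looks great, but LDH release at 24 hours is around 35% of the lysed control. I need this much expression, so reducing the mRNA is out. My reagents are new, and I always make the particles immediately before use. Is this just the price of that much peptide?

Not necessarily. The same amount of peptide can do much less harm once the particles have sat for a month or so, which means your habit of making them immediately before use may be working against you. They need to be stored already mixed.

For each well, add 2 μg of mRNA to 6 nmol of WRAP5, using equal volumes in 5% glucose. Rest the mixture for half an hour, sonicate it for five minutes, and refrigerate it at 4 °C for 30–90 days. Before dosing, look for 50–90 nm particles with polydispersity no higher than about 0.4 by light scattering. Another five minutes of sonication can rescue an uneven preparation.

Expect less leakage with useful expression, although the data are too sparse to promise how much less. Save some peptide and frozen mRNA so that you can run a fresh control on the same plate and blot. Allow four serum-free hours, add serum to 10%, and read both assays at 24 hours. You are aiming for LDH well under 20% with enough EGFP for your purpose.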